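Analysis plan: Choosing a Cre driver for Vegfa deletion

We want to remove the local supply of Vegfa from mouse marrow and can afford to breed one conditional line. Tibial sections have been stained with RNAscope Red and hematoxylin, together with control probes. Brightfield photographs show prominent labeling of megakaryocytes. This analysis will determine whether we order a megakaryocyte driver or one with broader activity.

The choice depends on whether neighboring cells also express Vegfa, and their dense nuclei may hide red dots in brightfield. Before excluding them as sources, we will image the existing slides through a TRITC/Cy3 filter, where the chromogen itself fluoresces. We will score dots on overlays against identically acquired negative controls, after confirming RNA preservation. Widespread signal will favor a broader driver, with markers needed to name the lineages. Signal confined to megakaryocytes will support the narrower one. Because masking is unmeasured for Vegfa, we will also record how many calls change.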